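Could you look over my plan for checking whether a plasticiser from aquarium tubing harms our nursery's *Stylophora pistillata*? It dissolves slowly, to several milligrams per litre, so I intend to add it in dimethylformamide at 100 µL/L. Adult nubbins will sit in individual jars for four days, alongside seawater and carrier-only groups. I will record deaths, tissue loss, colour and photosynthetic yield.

Leave out the carrier. Below your dose, dimethylformamide can make *Montipora digitata* eject its digestive filaments while all your endpoints look healthy, so a reassuring carrier group could conceal stress. Whether *Stylophora* responds similarly needs checking.

Stir surplus plasticiser in seawater for at least 48 h, in glass at test temperature. Allow an hour's settling, collect the particle-free middle 80%, dilute with seawater and measure the concentrations.

If you must keep the solvent, aim for 6 µL/L or less, and compare filament ejection between both control groups under a stereomicroscope.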